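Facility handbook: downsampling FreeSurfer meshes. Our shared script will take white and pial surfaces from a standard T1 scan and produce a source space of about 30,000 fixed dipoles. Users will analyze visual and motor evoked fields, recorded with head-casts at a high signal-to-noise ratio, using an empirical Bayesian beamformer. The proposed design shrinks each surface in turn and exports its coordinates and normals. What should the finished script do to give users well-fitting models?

The script should export link vectors, the directions from white vertices to their pial partners. In these recordings they improve fit for nearly every participant, possibly by following cortical columns more closely. Full-resolution or patch-averaged white-surface normals bring no meaningful gain over decimated ones.

1. Load both surfaces and verify that their vertices correspond one to one, because each direction needs a matched pair.
2. Decimate only the pial surface, deleting vertices until about a tenth remain. Record the survivors' indices so that their partners can be found.
3. Keep exactly those indices in the white surface and copy the pial triangulation. This is the essential change to the design, since shrinking each mesh independently destroys the pairing.
4. Export the white coordinates as source positions, as these fit evoked responses best overall.
5. Export (p − w)/‖p − w‖ as each orientation, with p the pial position and w the white. The division gives every vector unit length.
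6. Recompute the lead fields so that the inversion uses the new directions.

Release the script with link vectors as the default for these studies.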